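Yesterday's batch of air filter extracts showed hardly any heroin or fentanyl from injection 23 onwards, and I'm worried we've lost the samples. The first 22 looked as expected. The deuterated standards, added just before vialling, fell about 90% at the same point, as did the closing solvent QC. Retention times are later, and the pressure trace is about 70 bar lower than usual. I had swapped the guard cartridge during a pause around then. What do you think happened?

You almost certainly have a leak at the guard cartridge, and your samples are very probably fine. Escaping mobile phase lowers the pressure and the flow through the column, which delays the peaks, and part of each injection escapes with it. The solvent QC and freshly added deuterated standards fell too, which puts the fault after extraction.

Keep the extracts cold and recap the pierced vials. With the pump running, hold a dry tissue around the holder and both fittings. Then stop the flow, check that the cartridge is the right type and properly seated, and remake the connections with the tubing pushed fully home. Replace any damaged ferrule. If it still leaks, refit the old cartridge or bypass the guard. If everything is dry, check the purge valve and anything else touched during the pause.

Also check whether the later peaks slipped out of your scheduled MRM windows, since that could account for much of the apparent loss.

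Once pressure is normal, inject the solvent QC and confirm its retention time and area. Then rerun from injection 23 with calibrators and QCs, adding two earlier samples for comparison. Do it today if possible, and watch 6-monoacetylmorphine because heroin hydrolyses on standing. If volume is short, use vial inserts. I wouldn't report yesterday's affected results, even where the ratios look reasonable.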